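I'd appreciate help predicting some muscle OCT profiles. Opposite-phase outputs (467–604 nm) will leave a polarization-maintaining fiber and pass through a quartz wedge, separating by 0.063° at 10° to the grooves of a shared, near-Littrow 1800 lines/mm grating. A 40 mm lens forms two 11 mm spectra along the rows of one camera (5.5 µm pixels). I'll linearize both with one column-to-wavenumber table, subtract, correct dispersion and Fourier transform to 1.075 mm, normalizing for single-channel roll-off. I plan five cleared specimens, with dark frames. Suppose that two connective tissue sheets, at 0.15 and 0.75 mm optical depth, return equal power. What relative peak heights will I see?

Let's start with what subtraction needs: each column must see the same wavenumber in both spectra. A small offset would be harmless, so we should size ours.

The wedge gives 1.1 mrad, and the 10° tilt puts about 0.19 mrad along the dispersion direction. Near Littrow that angle carries through almost unchanged, so the 40 mm lens shifts one spectrum by 7.6 µm, or 1.4 pixels. With 137 nm across 2,000 pixels, we have about 0.095 nm, or 2.1 rad/mm in wavenumber at midband. One shared table leaves that uncorrected.

The fringes then depart from opposite phase by twice the depth times this offset, and the subtracted amplitude scales as the cosine of half that error. At 0.15 mm we get 0.63 rad and keep 95%. At 0.75 mm we get almost exactly π, so the fringes are in phase and subtraction cancels them. Only the band edges partly survive. Neither dark frames nor single-channel roll-off normalization restores this.

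So we should see a nearly full shallow peak and a weak, probably split deep one, roughly a tenth to a fifth as high in amplitude, depending on spectral shape. To recover equal heights, we should calibrate each spectrum separately and resample both onto one wavenumber grid before subtracting.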